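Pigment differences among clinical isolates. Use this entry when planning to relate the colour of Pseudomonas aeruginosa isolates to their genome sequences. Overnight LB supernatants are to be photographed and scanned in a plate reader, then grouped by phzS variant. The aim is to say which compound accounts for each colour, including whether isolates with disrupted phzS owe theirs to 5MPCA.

Attributing colour to 5MPCA from genotype alone could misidentify the pigment. In one strain, and possibly others, phzS mutants leave scarcely any in overnight LB supernatant.

1. Prepare reference filtrate from E. coli expressing phzA-G, phzM and late-frameshifted phzS. It makes 5MPCA, so prefer it to a mutant.
2. Test the reference and each isolate by LC-MS at m/z 239.0815, because reports conflict between labs and redness is only suggestive.
3. List 5MPCA as a candidate pigment only for isolates with a substantial matching peak, and investigate other pigments in the rest.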